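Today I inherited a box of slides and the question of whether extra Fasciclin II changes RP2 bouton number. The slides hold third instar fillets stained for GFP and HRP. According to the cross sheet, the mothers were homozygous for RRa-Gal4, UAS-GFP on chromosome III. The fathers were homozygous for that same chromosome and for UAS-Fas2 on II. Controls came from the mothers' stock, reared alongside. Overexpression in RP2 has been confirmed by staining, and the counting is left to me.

The natural first move is to follow the green RP2 axons, count their boutons and compare with the driver stock. Is there any reason not to?

There would be if the fathers had carried only UAS-Fas2. Their offspring would have a lone driver-GFP chromosome, which in late larvae usually marks aCC and leaves RP2 dark. The homozygous controls would also have twice their dosage. Findings on this vary among labs, and the direct check is to look for GFP on muscles 2, 9 and 10, which I will see as I image.

Here, though, both parents were homozygous for the driver. The experimental larvae received two copies, exactly as the controls did, and expression in RP2 is already established. No new cross is needed, so the ordinary comparison stands.

I will have the slide labels covered, image matching segments with fixed settings, and score only boutons continuous with the RP2 axon, leaving out neighboring inputs that show HRP alone. Each larva will contribute one mean, and I will report the difference between genotypes with its confidence interval.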